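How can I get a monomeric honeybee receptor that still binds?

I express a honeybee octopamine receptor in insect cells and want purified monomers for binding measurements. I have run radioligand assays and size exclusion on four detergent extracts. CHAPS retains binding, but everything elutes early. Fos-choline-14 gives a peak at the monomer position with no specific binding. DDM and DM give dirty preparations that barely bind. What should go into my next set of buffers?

Most people would extract with some Fos-choline-14 in plenty of CHAPS, then reduce the harsher detergent on the columns. Combining them is sensible, but a four- to fivefold excess of CHAPS brings back oligomers or aggregates. **Keep Fos-choline-14 at least equal to CHAPS by weight throughout purification.** CHAPS can protect binding at 0.1%, far below its critical micelle concentration of roughly 0.5%, because the other detergent provides the micelles.

1. Base all buffers on 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM of a ligand for your receptor. Start cholesteryl hemisuccinate (CHS) at one tenth of the detergent weight.
2. Extract membranes at 2 mg/mL protein with 0.25% Fos-choline-14, 0.1% CHAPS (both w/v) and 1 mM PMSF for five minutes at room temperature. Spin at 100,000 × g for 45 minutes.
3. Perform affinity and size-exclusion chromatography in 0.1% of each detergent, and pool the monomers.
4. Check particle dimensions by negative-stain electron microscopy, since oligomers can also look uniform and bind ligand.
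5. For saturation binding, dilute an aliquot into 0.1% CHAPS with 0.01% CHS. After incubation, precipitate with gamma globulin and PEG, then filter.
6. Calculate the apparent active fraction as Bmax (pmol/mg) × mass (kDa) / 1,000,000. It may be only about a tenth.
7. Compare affinities with those of the same receptor in mammalian membranes, and test G protein activation in nanodiscs against empty discs.

These amounts come from the melatonin receptor MT1, so they are only starting points for a bee protein. Few mixtures have been described, and it is unclear whether the ratio or the absolute CHAPS level matters more. If you need to adjust, fix Fos-choline-14 and titrate CHAPS, taking the lowest concentration that retains binding in the monomer peak.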